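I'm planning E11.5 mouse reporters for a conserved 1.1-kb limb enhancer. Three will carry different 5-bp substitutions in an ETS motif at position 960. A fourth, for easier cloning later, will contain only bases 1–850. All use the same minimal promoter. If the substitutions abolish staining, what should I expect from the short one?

You are spoiling a site in three constructs and removing its whole neighbourhood in the fourth. Those operations needn't agree. A spoiled part may obstruct everything around it, while a broad removal may take away opposing influences together.

Your short construct could therefore stain in the right place, although I can't give you odds. Several substitutions can silence an enhancer that tolerates losing the site, so the mutants alone could overstate its need for ETS input.

Run the short version beside the full length, and add one ending near base 910. If they lose activity too, activating input is supported. If they stain, invert 50–80 bp around the motif in both wild-type and mutant versions. Staining from both points to local disruption. Don't discard the activator, particularly if the inverted mutant stays blank, until you have mutated adjacent sites alone and with the ETS change. Stronger or recovered staining would suggest a repressor that the truncation also removed.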